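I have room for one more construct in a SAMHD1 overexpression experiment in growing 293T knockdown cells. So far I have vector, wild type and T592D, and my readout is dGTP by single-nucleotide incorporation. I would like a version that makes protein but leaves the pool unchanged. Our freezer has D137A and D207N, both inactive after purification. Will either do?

Use D207N, and confirm comparable expression on a blot. It breaks the catalytic site, whereas D137A impairs allosteric activation. Regulatory mutants can look dead in a tube yet deplete dNTPs when overexpressed, so expect D137A to leave less dGTP than vector but more than wild type. That would make it a misleading baseline.

Not every lab sees the same pattern, so test both in a replicated pilot when you have space. Divide each mutant's drop from vector by wild type's drop from vector. A suitable null should score near zero.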